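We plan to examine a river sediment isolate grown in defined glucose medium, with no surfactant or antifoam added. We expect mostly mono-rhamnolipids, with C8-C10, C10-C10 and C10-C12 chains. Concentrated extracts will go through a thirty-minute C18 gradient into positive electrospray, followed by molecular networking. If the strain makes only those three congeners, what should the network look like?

Most people would first worry about surfactants from the medium cluttering the network, but yours contains none.

I would look instead at the assumption that molecules pass through the procedure unchanged. Under reactive conditions, pieces can be added or removed before anything is recorded, and the altered forms get attributed to the sample. A protein made in red blood cell precursor lysate, for instance, can collect phosphates from the lysate's enzymes before the intended experiment begins.

Your molecules meet their reactive conditions in the ion source, and the network will display whatever emerges. It may therefore suggest more diversity than the strain has. What emerges is a particular fact about rhamnolipids: besides losing sugar, they can apparently gain it, probably when released rhamnose attaches to intact molecules.

So, apart from ordinary adducts and fragments, be prepared for as many as six apparent congeners, your three plus weak di-rhamnolipid partners. The evidence is thin, and I can't say whether your instrument will produce them. If it does, they will have correct formulas and convincing sugar losses.

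Overlay each pair separated by 146.0579 Da. A real di-rhamnolipid normally has its own earlier peak. Where the faint heavier ion shares the apex and shape of the lighter one, provisionally assign the mono-rhamnolipid and list its partner as a probable artifact. Don't promote the heavier ion to parent. Check the direction by comparing retention with both kinds of standard and seeing whether pure mono-rhamnolipid, similarly concentrated, gives the extra ion.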